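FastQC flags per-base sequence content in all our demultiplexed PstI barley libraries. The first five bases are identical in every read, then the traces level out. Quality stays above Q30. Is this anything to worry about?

No, that's exactly what good PstI libraries look like. Once the barcode is removed, every read starts with the same five bases left from the restriction site. FastQC assumes random fragmentation, so it flags them. Seeing exactly five also tells you the barcodes came off cleanly.

Leave those bases in and carry on, since they are real genomic sequence and some pipelines use them to check reads. Expect duplication and overrepresented sequence warnings too, because you sequence the same loci repeatedly, and don't remove duplicates by mapping position. The panel worth a look is adapter content, as short inserts can read through into adapter, which should be trimmed before alignment.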